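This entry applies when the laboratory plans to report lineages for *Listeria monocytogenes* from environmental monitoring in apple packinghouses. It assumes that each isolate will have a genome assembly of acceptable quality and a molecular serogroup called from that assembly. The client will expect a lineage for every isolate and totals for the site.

1. Record the serogroup and marker pattern, leaving lineage as "unconfirmed." Although most IIb clones in these facilities are lineage I, certain lineage III strains carry ORF2819 and also type as IIb.
2. Do not repeat the serogrouping to confirm lineage. The marker is correctly detected, so a second run returns the same answer.
3. Run core-genome multilocus sequence typing on the isolates and on references from all four lineages. Many genes together reflect ancestry far better than a few markers, and the references identify the branches.
4. Build a neighbor-joining tree from pairwise allele differences. Include every isolate, since lineage III can be a large part of a packinghouse collection.
5. Inspect each IIb isolate, because these are the ones whose serogroup can pass lineage III off as lineage I. If it groups with lineage I references, enter lineage I. If it groups with lineage III references, enter lineage III and retain IIb as its serogroup.
6. Calculate site totals from the tree assignments alone, and list any unplaced isolates separately.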